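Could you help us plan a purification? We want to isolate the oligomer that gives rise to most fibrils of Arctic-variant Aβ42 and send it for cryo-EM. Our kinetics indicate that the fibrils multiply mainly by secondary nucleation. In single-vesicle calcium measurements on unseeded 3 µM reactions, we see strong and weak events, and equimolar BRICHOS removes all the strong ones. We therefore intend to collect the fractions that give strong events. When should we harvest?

Confirm the target before choosing a harvest time. Blocking fibril surfaces should leave primary production intact, so losing every strong event raises the possibility that BRICHOS inactivates those oligomers once made. Their origin is still unresolved.

1. Follow strong and weak counts separately from early lag to plateau at several concentrations. Secondary products should climb as fibrils grow, whereas a substantial earlier climb suggests primary formation.
2. Run a reaction with about 2% seeds, verifying that little lag remains. The secondary population should predominate.
3. Test an unrelated small-molecule inhibitor of secondary nucleation, comparing samples at each reaction's own half-time. That same population should fall selectively.
4. Mix BRICHOS into an already aggregated sample containing both populations. Loss of strong events would indicate neutralisation.

If these agree that the strong population is mainly primary, it probably contributes little to your fibrils, and you would be imaging the wrong species. Purify whichever population proves secondary, harvesting seeded reactions where its count peaks. Assignments for ordinary Aβ42 may not transfer to your variant, and this assay cannot see inactive precursors.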